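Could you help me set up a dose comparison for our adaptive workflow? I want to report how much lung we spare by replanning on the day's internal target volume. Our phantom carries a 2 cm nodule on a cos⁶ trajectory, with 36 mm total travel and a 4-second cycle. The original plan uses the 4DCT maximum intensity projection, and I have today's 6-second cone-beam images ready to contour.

Validate today's envelope before replanning, or the apparent sparing will come from underdosing the nodule's path. Your amplitude is 18 mm. At this nodule size, fast-scan contours hold up through 10 mm but collapse by 15 mm, because too few projections catch positions away from exhale. Expect roughly 5 cc, or 1.2 times the stationary nodule, although it sweeps about 15.5 cc.

That cutoff has narrow phantom support, so acquire a 60-second scan. If it restores the planning volume, replan on that contour and credit no sparing to the smaller one.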